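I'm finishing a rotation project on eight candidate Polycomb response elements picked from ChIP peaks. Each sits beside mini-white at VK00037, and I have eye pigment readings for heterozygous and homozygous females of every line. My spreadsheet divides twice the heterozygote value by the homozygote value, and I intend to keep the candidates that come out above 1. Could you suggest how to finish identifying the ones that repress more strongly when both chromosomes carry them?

Keep all eight until you have a ninth line carrying the empty vector at VK00037. Your spreadsheet assumes that the reporter alone doubles, but at some sites it rises much further. If it rises eightfold at yours, every score is four times too low, and you could throw away real silencers.

1. Raise the empty line alongside the candidates, and measure both zygosities in age-matched females. Use replicate extracts of 30 to 50 heads.
2. Replace the 2 in your formula with the measured rise: score = (candidate heterozygote / candidate homozygote) × (empty homozygote / empty heterozygote).
3. Include error from all four terms, taking care near background. Scores clearly above 1 indicate pairing-sensitive silencing.
4. Tabulate the readings and both empty/candidate ratios to show which zygosity drives each score.
5. Move the positives and the empty reporter into a Polycomb mutant background, including transgene homozygotes. Only the candidates should darken if Polycomb is responsible.

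Describe the remainder as negative at this site, since they may work elsewhere.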